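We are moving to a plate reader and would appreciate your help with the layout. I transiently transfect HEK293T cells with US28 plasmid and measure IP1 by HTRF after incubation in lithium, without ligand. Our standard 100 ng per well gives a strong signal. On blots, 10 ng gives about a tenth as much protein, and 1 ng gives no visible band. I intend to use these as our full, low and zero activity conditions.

Your low condition may retain around half the activity, and your zero may signal clearly. US28 output tends to plateau as expression rises, probably because little receptor is needed to occupy the downstream machinery. Changing the detector does not remove a limit within the cells.

1. Make empty vector your zero, and include a coupling-defective receptor if you have one.
2. Dilute the plasmid in threefold steps from 100 ng to about 0.01 ng, holding total DNA constant. Check the fraction of cells transfected, since dilution can change that too.
3. Blot matching wells alongside a lysate dilution series.
4. Convert HTRF ratios to IP1 concentrations within the standard curve, and correct for cell number.
5. Calculate (sample − empty vector)/(100 ng sample − empty vector), and plot it against relative protein.
6. Choose the dose for your low condition from that plot.

The estimate of one half has a narrow basis in radiolabel assays, so let this plate settle it. Also try shorter lithium incubations to see whether the top readings are compressed.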